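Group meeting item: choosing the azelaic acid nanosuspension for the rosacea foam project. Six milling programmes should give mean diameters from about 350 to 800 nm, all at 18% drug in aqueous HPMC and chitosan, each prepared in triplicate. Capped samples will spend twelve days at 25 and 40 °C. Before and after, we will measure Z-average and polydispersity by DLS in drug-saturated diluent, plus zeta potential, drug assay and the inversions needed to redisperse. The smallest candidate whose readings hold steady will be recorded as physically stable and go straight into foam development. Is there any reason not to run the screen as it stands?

What would a steady screen normally mean? Unchanged size, polydispersity and zeta potential, with easy redispersion, would suggest that the polymers are holding the particles apart. Saturated diluent prevents dissolution during measurement. Triplicates and capped containers deal with batch scatter and evaporation.

Could all those readings hold while the suspension deteriorates? Azelaic acid dissolves at roughly 2 g/L in water, which is high for a nanosuspension drug. Its solubility also climbs steeply with temperature, and chitosan may raise it through salt formation. So material can move readily from small particles to growing crystals. Cooling the 40 °C samples adds another chance to crystallise.

Wouldn't DLS catch that? It would catch gradual growth of the whole population. But suppose a few crystals grow into needles or plates tens of micrometres long. They could settle out of the beam or be missed during sampling. The remaining fine particles could still give much the same Z-average and polydispersity. At 18% drug, plenty would remain to give a good signal.

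Would the other tests help? The assay counts drug in any crystal size. Zeta potential describes the particles still suspended. Loose crystals can redisperse in a few inversions. None of these rules out a coarse fraction.

Might HPMC prevent it? It may slow growth, but I would not rely on that at this solubility. Your rule also favours the smallest candidate, which has the strongest drive to dissolve and regrow. Coarse crystals could block a foam valve and feel gritty on rosacea skin.

I see a real risk of a false pass, though I cannot say that crystals will form. Run the screen with one addition. Examine undiluted samples, including any sediment, by polarised light microscopy before and after storage at both temperatures. Advance the smallest candidate that has steady readings and no new coarse crystals.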